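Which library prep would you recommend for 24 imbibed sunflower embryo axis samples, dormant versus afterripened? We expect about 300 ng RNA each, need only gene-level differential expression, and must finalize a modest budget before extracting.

I'd use a 3′ mRNA counting prep, such as Lexogen QuantSeq FWD, with UMIs. It gives gene-level counts cheaply and tolerates moderate degradation, which matters because afterripened seed can yield less intact RNA than dormant seed even when it germinates perfectly.

1. Budget for 24 libraries plus three or four repeats, DNase treatment and integrity traces. Aim for 5 to 10 million single-end reads of 75 to 100 bases per sample.
2. Use 100 ng per library, measured by Qubit, which leaves enough for QC and a second attempt. Keep the input and PCR cycle number consistent.
3. Harvest before radicle protrusion and balance both treatments across extraction batches. Prepare the libraries together and sequence them as one pool.
4. Extract two spare samples per treatment first to check yield and integrity. Ask the facility now whether it accepts RINs around 6 for this prep.
5. Map to a current sunflower reference and analyze counts in DESeq2 or edgeR without gene length correction. If many reads land just beyond annotated genes, extend the 3′ ends by a few hundred bases, avoiding neighboring genes.

Get a quote for standard stranded poly(A) libraries at about 20 million read pairs too, since outsourced prices can be surprisingly close. That is the better choice if the cost is similar and both groups have comparably good RNA, because coverage along the transcript separates sunflower's many duplicated genes better.

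Plant rRNA depletion is preferable if integrity differs markedly between groups, or if you need to count stored transcripts regardless of poly(A) tail length, which can change during imbibition. It costs more and needs roughly 30 million reads per sample, and you should confirm that the probes suit sunflower.

Ask for a quote that lets you switch prep after QC. If money gets tight, reduce depth toward 5 million reads before giving up biological replicates.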